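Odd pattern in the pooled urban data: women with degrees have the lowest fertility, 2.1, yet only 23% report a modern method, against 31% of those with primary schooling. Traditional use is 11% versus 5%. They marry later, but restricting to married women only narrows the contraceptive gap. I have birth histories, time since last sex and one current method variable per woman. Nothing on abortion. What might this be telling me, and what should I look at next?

My best bet is that graduates are using more fertility control than your method variable captures, particularly rhythm, withdrawal, condoms and emergency pills. These are easily missed by a general question about current use, and a single variable usually keeps only the most effective method. Adding traditional use already brings your groups to 34% and 36%, so the real puzzle is how similar reported use produces lower fertility.

Less exposure is the next candidate. Later marriage evidently explains part of it, and married graduates may also have sex less often or live apart from their partners. Abortion could contribute too, especially as a backup to traditional methods, but your data can't establish that. Finally, if 2.1 is a period rate, postponement may be pushing it below eventual family size.

Start with time since last sex, since you have it. Compare use among nonpregnant women who had sex in the past month, standardised for age and parity, and within each survey, since pooling can create this pattern if graduates are concentrated in cities with low use. If the gap disappears, exposure or composition explains much of it. Use the survey weights and check the confidence intervals, as graduate samples are often small.

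Then turn to the birth histories. Compare age-specific fertility, progression to second and third births, and children ever born at ages 40 to 49. Late first births followed by similar progression point to postponement. Long intervals or early stopping among sexually active nonusers point to unreported methods, abortion or subfecundity. A Bongaarts decomposition can size the shortfall, but don't label its residual as abortion.

The most informative new data would be a small follow-up in both education groups, asking the usual question, then prompting for each method and for what they did at last sex, with multiple answers allowed. Include implants and injectables, which can also go unreported, so modern use could rise in either group. That may not hold in your cities, so compare each group's answers before and after prompting, counting both the most effective method and any use. If prompting reveals little extra use among graduates, abortion moves up the list, and confidential in-depth interviews would be my next step.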